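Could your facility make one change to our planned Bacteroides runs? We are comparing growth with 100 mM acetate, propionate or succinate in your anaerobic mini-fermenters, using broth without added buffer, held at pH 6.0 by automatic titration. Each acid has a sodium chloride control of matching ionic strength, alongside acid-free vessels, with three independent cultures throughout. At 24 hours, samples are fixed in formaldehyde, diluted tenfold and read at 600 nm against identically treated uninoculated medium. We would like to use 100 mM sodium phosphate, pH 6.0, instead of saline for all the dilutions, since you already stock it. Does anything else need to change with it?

The phosphate would only meet the cells after the 24 hours of growth and after fixation. It therefore cannot feed them, buffer the fermenters or alter how much undissociated acid they experience. Any harm would have to come through the optical reading, and to mislead you it would have to affect the acid cultures differently from their controls.

The most plausible route is a change in light scattering that a cell-free blank cannot capture. Cells can swell or shrink when moved between solutions, and fixation does not necessarily abolish that response. However, 100 mM sodium phosphate at pH 6.0 is only moderately lower in osmolarity than saline, and its refractive index is very similar. The tenfold dilution also removes most of the difference between broths, while your sodium chloride controls go through much the same transfer as the acid cultures. A small shift in absolute readings is possible, but I see little reason for it to imitate an effect of one acid.

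Precipitation is the other thing I would consider, since phosphate can form cloudy salts with calcium, magnesium or iron. At pH 6.0, with the broth's metals diluted tenfold, that is unlikely in an ordinary Bacteroides medium, and your identically treated blanks would register haze from the medium itself. The cultures will contain extra titrant and fermentation products that the blanks lack, but sodium or potassium ions and these organic acids stay soluble in phosphate.

Formaldehyde is routinely used in phosphate buffer, so there is no troublesome reaction there, and phosphate does not absorb at 600 nm. The cultures are already held at pH 6.0, so the diluent introduces no large pH change to encourage clumping. Because you are using it for all the dilutions, there is also no mixture of saline and phosphate readings to reconcile within the comparison.

We can make the substitution as you describe, using the stocked 100 mM sodium phosphate at pH 6.0, and nothing else needs to change.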